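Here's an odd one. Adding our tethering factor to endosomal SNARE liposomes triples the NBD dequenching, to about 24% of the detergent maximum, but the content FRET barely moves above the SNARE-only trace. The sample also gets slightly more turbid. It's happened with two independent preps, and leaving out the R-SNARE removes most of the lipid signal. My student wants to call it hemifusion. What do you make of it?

You probably have real SNARE-dependent lipid mixing, but it's too early to call it hemifusion. Tethering would explain the turbidity, and the R-SNARE control argues against simple scattering or spontaneous dye transfer.

My first suspect is full fusion that the content assay misses, because the probes are poorly encapsulated or leak out. Lyse the vesicles without any external competitor to check that you get a large FRET signal, and run a condition known to fuse them fully. If lysis gives little signal, remake them with more probe. Then compare intact reactions with and without competitor, assuming you use a biotin/streptavidin pair. Extra FRET without it, beyond the no-tether background, indicates leakage. In that case, lower the protein density to around one SNARE per 2,000 lipids and remove detergent more thoroughly.

Hemifusion comes next, and the quickest direct test is inner-leaflet mixing. Treat the labelled vesicles with a few millimolar fresh dithionite until NBD fluorescence levels off at roughly half, desalt, and repeat the reaction. Persistent dequenching points to full fusion, whereas losing it while untreated vesicles still respond supports hemifusion or outer-leaflet dye transfer. If the bleaching never levels off, the vesicles are leaky and the test is invalid. For a true stall, try adding Sec17/alpha-SNAP or a few percent diacylglycerol, and check that your SNAREs have intact transmembrane anchors.

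Also swap the lipid dyes and content probes between the R- and Q-SNARE vesicles, and run both orientations with matched batches. With neuronal and vacuolar SNAREs, dequenching can depend strongly on which side is labelled, possibly because the SNAREs pull anionic dye across without fusion. Yours may not do this, but if the orientations disagree, you can't read the gap between lipid and content signals as hemifusion.

The last possibility is that SNARE-dependent clustering inflates the NBD signal. Run the complete reaction with unlabelled vesicles to measure scatter, then add proteinase K to a labelled reaction at the endpoint. Signal from clustering should fall, while real lipid mixing will remain.

If the results are still ambiguous, cryo-EM can distinguish enlarged vesicles from docked or hemifused pairs. Before any of this, plot both signals as fold change over SNARE-only after subtracting the no-R-SNARE trace. Tripling a tiny content signal can look like nothing. For now, I'd write "lipid mixing without detectable content mixing".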